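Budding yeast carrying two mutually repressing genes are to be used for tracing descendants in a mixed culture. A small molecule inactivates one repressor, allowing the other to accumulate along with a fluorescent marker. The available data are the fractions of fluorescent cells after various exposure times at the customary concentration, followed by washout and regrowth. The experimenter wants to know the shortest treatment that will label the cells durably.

In a simplified model, the accumulating repressor x starts near zero and is lost at rate k. Inducer concentration C sets its eventual level S(C), so

x(t) = S(C)[1 − exp(−kt)].

A cell remembers if x exceeds a threshold H before washout. Provided S(C) exceeds H, this requires

t = −ln[1 − H/S(C)]/k.

When S is 1.05H, continuous induction succeeds, but switching takes about 3/k. When S is 3H, it takes about 0.4/k, roughly seven times less. A time course at one concentration therefore gives just one point on a potentially steep curve, which flattens once S saturates.

The model is illustrative, so measure the curve in this yeast. Combine 1, 2.5, 5 and 10 times the customary concentration with 15, 30 and 60 minutes and a duration known to succeed. Wash twice, regrow for several doublings, and score cells against uninduced ones, confirming that a control without feedback turns off. Take the shortest time giving the required fraction at each concentration, extending and refining the grid until saturation or toxicity. Verify persistence, and report that time with its concentration, switched fraction and interval since washout.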